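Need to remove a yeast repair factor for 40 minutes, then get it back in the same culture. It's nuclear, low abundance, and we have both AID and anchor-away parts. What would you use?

I'd use AID, because getting the protein back is the hard part. Rapamycin washes out very poorly, so anchor-away is effectively one-way on your timescale. A scarce nuclear protein is usually a good degron target, although recovery needs new synthesis.

If you have OsTIR1(F74G), use it with about 1 µM 5-Ph-IAA, since it causes little basal degradation and leaves less ligand to remove. With wild-type OsTIR1, start at 250 to 500 µM IAA and choose the unfused version, as a Skp1-TIR1 fusion leaks less but can take a couple of hours to clear a protein in budding yeast. Allow 20 to 30 minutes for depletion before starting your 40-minute window. To reverse it, filter the cells, wash with several volumes of warm medium and resuspend in a fresh flask.

Run a pilot Western first, sampling during depletion and at 15, 30, 60 and 120 minutes after washout. Use the lowest dose that clears the protein, and expect recovery to take perhaps an hour or two, which you may need to count as part of the window. Include any arrest or damage treatment, since both can affect resynthesis, and check that the tagged strain has normal damage resistance without auxin.

If recovery is too slow, add an untagged copy under an estradiol-inducible promoter and switch it on when needed, checking for leakiness and overexpression. Anchor-away is worth using if the degron cripples your protein, but it would need that second copy too.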